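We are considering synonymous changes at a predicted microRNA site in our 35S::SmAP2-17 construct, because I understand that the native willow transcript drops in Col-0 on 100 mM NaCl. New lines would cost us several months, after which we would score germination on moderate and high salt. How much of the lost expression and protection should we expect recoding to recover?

Recoded lines can keep their transcript on moderate salt and germinate roughly three times as well as wild type on high salt. That does not tell you how much recoding itself recovers, since separately made and assayed lines can also differ in insertion site, seed batch and starting expression. Transcript loss likely hides the protection, but it does not explain why native lines can germinate below wild type. Recoding is workable, though not shown to beat other remedies.

First, test an unrelated reporter with your promoter and terminator. A fall implicates those elements. Stability points to your transcript and justifies recoding, although the microRNA remains only a possible cause.

Then assay wild type alongside at least three native and three recoded lines, in biological triplicate, on control medium and each salt dose. Harvest at 48–72 hours, because unstressed screening misses the drop. With salt-stable references, calculate ΔCt = Ct(transgene) − mean Ct(references) and retention = 2^−(ΔCt salt − ΔCt control).

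Commit to recoding if the reporter holds, and judge the gain from retention and germination together.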